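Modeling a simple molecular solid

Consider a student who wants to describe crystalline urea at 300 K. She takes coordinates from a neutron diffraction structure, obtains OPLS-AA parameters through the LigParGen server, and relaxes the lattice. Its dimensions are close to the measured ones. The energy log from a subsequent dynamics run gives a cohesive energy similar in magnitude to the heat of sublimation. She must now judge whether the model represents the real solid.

Neither agreement establishes that a crystal remains. LigParGen computes its own charges and is effectively a different force field from tabulated OPLS-AA. Its urea crystal collapses into a dense amorphous solid with a plausible cohesive energy. Overly strong charges are suspected, though unconfirmed.

She should compare the two charge sets, then simulate both models for at least 10 ns at 300 K and ambient pressure, using 5 × 5 × 5 cells with independently scaled axes. Energies deserve interpretation only where the trajectory shows that the experimental packing has survived.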